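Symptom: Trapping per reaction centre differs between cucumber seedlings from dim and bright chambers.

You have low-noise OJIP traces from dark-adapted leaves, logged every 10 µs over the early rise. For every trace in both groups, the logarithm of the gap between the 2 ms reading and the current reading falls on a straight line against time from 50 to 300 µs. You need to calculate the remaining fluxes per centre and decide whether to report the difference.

Use the standard JIP-test and report the comparison. Differences between light treatments can mislead when photosystem II units share excitation more in one group than in the other. Such connectivity makes the early rise sigmoidal and depresses the calculated fluxes. In that case, each trace's fluxes need multiplying by 1 + C, where C measures its departure from an exponential rise.

Here the straight logarithmic plots show that the early rise is already exponential in both groups, as the standard equations assume. C is effectively zero, the multiplier is one, and there is nothing to correct.

Proceed in the ordinary way.

1. From each recording, take F50 at 50 µs, F300 at 300 µs, FJ at 2 ms and the highest value, Fm. Use F50 as the baseline in every expression.

2. Work out the maximum quantum yield as φ = 1 − F50/Fm.

3. Express the height of the J step as VJ = (FJ − F50)/(Fm − F50).

4. Find the initial slope, M0 = 4(F300 − F50)/(Fm − F50). The factor of four converts the 250 µs interval to a rate per millisecond.

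5. Calculate trapping as TR/RC = M0/VJ and absorption as ABS/RC = (TR/RC)/φ.

6. Calculate electron transport as ET/RC = (TR/RC)(1 − VJ) and dissipation as DI/RC = ABS/RC − TR/RC.

7. Average repeated readings within each seedling, then compare treatments with a test that reflects how the chambers were replicated. Give the size of each difference and its uncertainty.

In the methods, state the time points and note that the early rise was exponential under both treatments. Describe the fluxes as estimates derived from fluorescence, as you would for any JIP-test. Provided that pulse intensity and dark adaptation were the same for all seedlings, the trapping difference can be given its usual interpretation.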